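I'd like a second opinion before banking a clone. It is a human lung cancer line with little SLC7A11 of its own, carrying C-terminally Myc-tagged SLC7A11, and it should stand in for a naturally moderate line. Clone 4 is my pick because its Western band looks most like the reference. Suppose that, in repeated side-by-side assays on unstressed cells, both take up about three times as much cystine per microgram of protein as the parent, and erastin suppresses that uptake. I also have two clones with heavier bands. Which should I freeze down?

Freeze down clone 4.

Choosing by band can go wrong with this kind of construct. Among unmodified human cancer lines, SLC7A11 abundance broadly follows cystine uptake, but a low-expressing line given C-terminally tagged SLC7A11 can need more of the protein to import as much as a naturally moderate line. Someone with only a blot could therefore bank a clone that transports too little, and throw away a better one because its band looked excessive.

You have more than a blot. On the readings you describe, clone 4 repeatedly takes up as much cystine as the reference in the same assay. That is the activity you set out to reproduce. The cells are unstressed, so peroxide is not inflating the readings, and the response to erastin supports assigning the uptake to SLC7A11. A heavier band would be worth accepting if it were needed to make up a shortfall in transport, and here there is no shortfall.

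Carry on as you would with any validated clone:

1. Expand clone 4 from the culture you assayed, using your usual medium and selection.
2. Run your routine identity and mycoplasma checks.
3. Freeze early-passage master and working stocks, along with the parental and reference cells you will use for comparison.
4. Label the clone with its measured uptake, about three times parental and equal to the reference. File the blot and the assay records with the stock entry.
5. Thaw one vial to confirm recovery, then begin the planned experiments with your normal controls.

There is no reason to rescreen the two heavier clones or to build a stronger construct for this purpose. Extra expression could push uptake beyond the moderate level you already have. Make clone 4 your working model.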